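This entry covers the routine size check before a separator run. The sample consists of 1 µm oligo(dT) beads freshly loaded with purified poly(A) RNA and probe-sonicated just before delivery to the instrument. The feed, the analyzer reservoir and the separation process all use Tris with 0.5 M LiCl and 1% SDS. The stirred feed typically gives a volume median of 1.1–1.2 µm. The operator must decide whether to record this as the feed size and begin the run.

Take the reading at face value after the usual checks. Loaded beads can form clusters of several micrometres in deionized water, or during storage. These beads are freshly dispersed and remain in the SDS-containing process buffer throughout, where single beads are expected despite the salt.

1. Record a background with clean buffer, so that scattering from the liquid and windows is subtracted.
2. Sample the feed while it is stirring, because settling would make the aliquot unrepresentative.
3. Add sample until the signal is within the instrument's recommended range. Avoid foaming, since bubbles register as large particles.
4. Measure immediately and again after five minutes to establish that the reading is steady.
5. Inspect a drop under the microscope, because a median can hide a little coarse debris.
6. If the median remains around 1.1–1.2 µm and the beads appear single, record it and start the run with normal feed monitoring. No change of liquid or size correction is needed, because the measurement already represents what enters the separator.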